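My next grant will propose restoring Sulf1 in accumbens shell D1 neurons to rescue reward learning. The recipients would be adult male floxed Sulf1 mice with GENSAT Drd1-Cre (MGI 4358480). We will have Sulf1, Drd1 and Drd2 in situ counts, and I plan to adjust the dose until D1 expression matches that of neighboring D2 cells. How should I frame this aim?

Establish the baseline first. In these mice, most shell D2 neurons also fall below the Sulf1 mRNA threshold, so matching them would set your rescue target too low. Co-label the deleted exons and both receptor mRNAs, and score both populations blind against Cre-negative and germline-null sections processed alongside. If both are reduced, the aim cannot assume a deficit caused by D1 loss alone. Frame it as a test of whether restoring D1 expression improves learning, and take your dose target from D1 cells in Cre-negative mice.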